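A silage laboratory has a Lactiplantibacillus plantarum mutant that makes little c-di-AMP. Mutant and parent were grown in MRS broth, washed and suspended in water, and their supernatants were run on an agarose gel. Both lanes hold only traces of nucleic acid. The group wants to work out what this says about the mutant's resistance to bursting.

Most people would first equate matching lanes with matching strength. But bands come from burst cells, cells burst when pressure exceeds wall strength, and that pressure is their starting turgor plus the rise in water. Starting turgor probably depends on the last growth medium, so a protective broth can hide fragility despite washing.

It follows that you should vary that medium. Keep MRS for starters, grow both strains to OD600 0.5 in unsalted glucose-yeast extract broth, and repeat, salting only a rescue control. This choice comes from Lactococcus lactis, so pilot several media.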